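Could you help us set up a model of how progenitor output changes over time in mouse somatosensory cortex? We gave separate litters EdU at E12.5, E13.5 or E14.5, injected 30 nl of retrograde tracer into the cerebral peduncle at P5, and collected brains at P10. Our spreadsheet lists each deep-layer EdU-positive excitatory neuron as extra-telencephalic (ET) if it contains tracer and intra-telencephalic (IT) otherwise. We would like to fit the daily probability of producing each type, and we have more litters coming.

Remeasure the IT column before fitting anything. A small peduncle injection mainly labels neurons born at E13.5 and misses almost all those born at E12.5. Those early neurons also lack callosal labeling, yet your spreadsheet calls them IT. The model would learn a false early IT phase, which can reverse the birth order.

Use the coming litters to identify IT neurons directly. Immature IT neurons broadly send axons into the corpus callosum, whereas traced ET neurons almost never do.

1. Keep all three EdU dates, counting the plug morning as E0.5. E14.5 supplies about half of layer 6 IT neurons and most of those in layer 5.
2. Inject the callosum itself at P5. Later injections miss pruned axons, and cortical injections reach only some of the crossing fibers.
3. Saturate it with 0.5% fluorescent cholera toxin B at two sites, 1.0 and 1.4 mm behind bregma and 0.5 mm lateral. Spread about 460 nl per site over depths of 1.05–1.35 mm, at no more than about 9 nl per second. In pilots, confirm confinement to the tract after two hours.
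4. Examine the opposite hemisphere at P10. Expect tracer in most upper-layer and layer 5A neurons and roughly 30% of layers 5B and 6. Reject poor fills, which inflate ET estimates.
5. Add a second color subcortically in some pups. Double labeling should be almost absent, and callosal tracer should largely avoid CTIP2-positive cells.
6. For each layer and date, divide callosally labeled EdU-positive excitatory neurons by all EdU-positive excitatory neurons.

Fit your model to these IT fractions, treating the remainder as presumptive ET. Report cells unlabeled by either route separately and stain them for TLE4. Because callosal labeling may be incomplete in deep layers, check how much your fit depends on their assignment.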